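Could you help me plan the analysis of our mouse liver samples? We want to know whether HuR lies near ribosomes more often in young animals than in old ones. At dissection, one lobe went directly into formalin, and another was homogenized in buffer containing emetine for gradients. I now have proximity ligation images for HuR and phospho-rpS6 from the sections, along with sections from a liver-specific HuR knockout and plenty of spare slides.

The usual approach is to compare background-corrected dot counts, and its weakness is that any inhibitor given before fixation may have changed the association. Living cells exposed to emetine or to long, high-dose cycloheximide can lose signal, alongside the eIF2α phosphorylation that marks arrested initiation. Your emetine went only into the homogenate of a different lobe. The imaged tissue never encountered it, so the standard comparison is appropriate.

1. Select equivalent regions of each liver with the ages concealed, and count dots per hepatocyte at a single threshold.
2. Subtract the mean count in knockout hepatocytes to remove nonspecific signal.
3. Calculate one average for each mouse and compare the age groups using those averages.
4. Stain spare slides for HuR and for phosphorylated and total rpS6. A change in either target's abundance could alter the count without any change in its tendency to associate.

Describe the outcome as proximity between HuR and phospho-rpS6 in fixed liver. You do not need extra animals for inhibitor controls or an eIF2α blot to interpret these sections.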